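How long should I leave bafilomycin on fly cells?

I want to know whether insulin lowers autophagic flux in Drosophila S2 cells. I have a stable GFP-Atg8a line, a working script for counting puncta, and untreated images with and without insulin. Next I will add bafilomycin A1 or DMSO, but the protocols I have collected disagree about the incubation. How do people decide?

The usual approach is to take the time that gives plenty of puncta while cells still look well, but this cannot show that the puncta come from autophagy. Bafilomycin disturbs other trafficking, and the reporter can mark aggregates or other membranes. Even a linear rise may include those structures. Let cells that cannot make autophagosomes tell you when to stop.

First, put your reporter into a matched null line, such as a verified Atg1 knockout. A partial knockdown that leaves substantial autophagy won't do.

Next, give both lines drug or DMSO, with and without insulin. Try 30, 60, 90 and 120 minutes, extending the series if needed, since these are only starting guesses for S2 cells. Aim for about 200 cells per group and time over three independent experiments. Track viability, and check inhibition in parallel cells loaded overnight with FITC-dextran and TRITC-dextran. Neutralized compartments turn yellow.

For each combination, work out Δ = mean puncta with drug − mean puncta with DMSO. Use Δ for the null too, since it may contain aggregates from the outset.

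Your window opens when lysosomes are impaired and wild-type Δ is reliably above zero. It closes when null Δ moves away from zero, or sooner if counts saturate or cells decline. Take one time inside it for both insulin conditions, even if waiting would give a fuller block. Test that exact time, and make sure the confidence interval for null Δ rules out anything that would change your verdict on insulin. If there is no window, try another dose or drug.

Finally, compare log2(drug mean/DMSO mean) per experiment, where zero means no detectable flux. Show Δ and both means, because baseline affects the ratio. Repeat with protease inhibitors, calibrated likewise. Your values are relative, and this control cannot tell you whether the blocker itself stimulates real autophagy.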